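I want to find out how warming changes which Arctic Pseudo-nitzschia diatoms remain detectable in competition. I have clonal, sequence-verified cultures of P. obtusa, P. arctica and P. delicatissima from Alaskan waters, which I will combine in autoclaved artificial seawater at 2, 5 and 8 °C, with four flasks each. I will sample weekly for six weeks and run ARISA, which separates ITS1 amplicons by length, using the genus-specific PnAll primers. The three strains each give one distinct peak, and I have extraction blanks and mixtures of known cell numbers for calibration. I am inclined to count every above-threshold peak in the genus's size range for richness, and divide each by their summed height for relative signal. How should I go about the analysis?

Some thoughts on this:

Does one peak stand for one species here? In a natural sample it might not, because species can share an ITS1 length and one species can carry several. But these flasks contain three verified clones, each already shown to give one distinct peak, in sterile artificial seawater. The match between peaks and species is therefore established, and true richness runs from zero to three.

Could mixing create extra peaks that inflate the count? Related amplicons can form heteroduplexes, but denaturing capillary electrophoresis separates the strands before sizing. Chimeras or shoulders on strong peaks should show up in the known mixtures, while the blanks cover contamination during extraction. Bacteria accompanying the cultures should not amplify with genus-specific primers. I see no reason to expect spurious species above a threshold set with those controls.

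Would dividing by summed height mislead? Species differ in ribosomal copy number, and shorter fragments often amplify better, so a strain with twice the signal per cell would supply two thirds of the signal in an equal pair. That would matter if the fractions were called cell proportions. You are calling them relative signal, however, and the known mixtures show how the two relate. A constant strain bias also cancels when the ratio of two peaks is compared across temperatures.

What if a rare strain disappears beneath a dominant one? It could fall below threshold while still alive, but the question is which species remain detectable, so that is a legitimate outcome. The same mixtures help show what detection means in cell numbers, and weekly sampling distinguishes a sustained loss from a single dropout.

I am confident that your analysis suits this defined community. Count the above-threshold peaks for richness, divide each height by the sum for relative signal, and compare the six-week trajectories among temperatures, with the four flasks as replicates and the weeks as repeated measurements. Go ahead as you intended.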